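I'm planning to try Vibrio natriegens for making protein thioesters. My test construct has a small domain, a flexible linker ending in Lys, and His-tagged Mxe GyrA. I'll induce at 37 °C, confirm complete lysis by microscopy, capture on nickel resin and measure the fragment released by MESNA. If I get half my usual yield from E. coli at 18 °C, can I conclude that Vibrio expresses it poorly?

Best answer. Incomplete lysis would be the standard objection, but your microscopy covers that.

You would be inferring production from what survives to the end. For anything able to destroy itself, making little and losing much look alike, and warmth usually hastens the loss.

Your fusion can hydrolyse inside the cell. Highly ranked junctions such as Lys, Arg and Gln can lose 40–50% at 25–37 °C, against about 10% at 18 °C. If Vibrio behaves likewise, which is only a suspicion, you might reject a perfectly productive host.

Run whole-cell samples on a thiol-free gel and correct the bands for mass. Abundant free intein would point to early cleavage. Also make a version with Gly directly before the intein. Despite its bad name, Gly is a good first choice, capable of losing under about 10% while still releasing plenty of thioester. Reports conflict, so check both junctions in both hosts at 25 °C for six hours, then elute the fusions from the nickel resin, which tolerates concentrated thiol poorly, and compare the fragment released after at least 12 hours in 200 mM MESNA, pH 7.4, at room temperature.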